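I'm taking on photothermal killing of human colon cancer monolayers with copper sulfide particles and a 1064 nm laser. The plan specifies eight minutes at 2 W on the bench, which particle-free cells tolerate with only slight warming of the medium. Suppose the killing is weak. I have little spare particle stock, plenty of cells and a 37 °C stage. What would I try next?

Warming the stage costs no particles, but it moves every well towards the point of injury. An input that was safe with a wide margin needn't be safe with a narrow one, and a bulk reading may hide the hottest spot. I might gain killing while losing selectivity.

With mouse tumour cells at 808 nm, the same move can cut tolerable power three- to fivefold, probably for these reasons. For my wavelength and cells that's only a suspicion, but a thermal dose calculation can't dismiss it.

So I'll try 37 °C, treating 2 W as harmful until cleared. First come particle-free wells at 0, 0.2, 0.4, 0.6, 1 and 2 W, all warmed equally long. I'll check metabolism and counts next day, then retry the particles below the first decline.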